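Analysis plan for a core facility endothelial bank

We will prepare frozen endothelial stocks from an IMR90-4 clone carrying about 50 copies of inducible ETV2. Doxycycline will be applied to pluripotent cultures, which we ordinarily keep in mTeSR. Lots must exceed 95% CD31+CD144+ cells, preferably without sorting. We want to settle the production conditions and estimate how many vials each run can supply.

The primary comparison will be induction medium. Simply adding doxycycline to mTeSR can leave about a fifth of cells non-endothelial in this kind of clone, which would fail release. Unsupplemented DMEM/F12 gives purer cultures, and insulin reduces that purity. Because laboratories do not all get the same result, a pilot will precede banking.

Matrigel wells will receive one density between 100,000 and 300,000 cells/cm², giving near confluence overnight. We will apply 1 µg/mL doxycycline for three days in DMEM/F12, DMEM/F12 with insulin or mTeSR. The endpoints will be percent double-positive cells and double-positive cells per cell seeded. Thinning during induction is expected and will not disqualify a condition.

Day 3 cells will move to collagen IV in hECSR (human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2). Vial estimates will allow for growth slowing after about three doublings, and purity will be retested before freezing.

Production will use unsupplemented DMEM/F12 if it improves purity and fills enough vials. Failing that, we will keep mTeSR and sort lots that miss specification.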